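Electrical pulses are used to load RNA into tiny vesicles held on beads. The beads also take up RNA, some of which survives washing and enzyme digestion. Measured cargo is then inflated, and even unpulsed vesicles appear loaded.

Beads also serve to hold receptors for binding tests. The growth factor FGF1 can attach directly to them, for unknown reasons, and gets counted as receptor-bound. In each assay, whatever the support keeps is credited to the biology.

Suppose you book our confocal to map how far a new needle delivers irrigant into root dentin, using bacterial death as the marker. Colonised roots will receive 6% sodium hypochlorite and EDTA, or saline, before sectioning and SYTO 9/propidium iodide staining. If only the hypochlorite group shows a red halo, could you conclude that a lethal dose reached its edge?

Your support is also inside the measurement and may keep the probe. Dentin corresponds to the beads, and dye to the RNA or growth factor, so the halo could exaggerate the needle's lethal reach. Unlike the beads, this support is altered by treatment, which makes saline an inadequate blank.

Hypochlorite, especially alongside EDTA, can produce a fading red halo in stained dentin containing no bacteria, probably because the damaged matrix holds dye. Red/total may therefore overstate killing. Please prepare roots without hypochlorite, and bring uninfected ones given each complete treatment. We will match settings, depths and root levels, then use high magnification to separate bacteria within tubules from rings and diffuse staining. If that fails, assess killing by culture.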